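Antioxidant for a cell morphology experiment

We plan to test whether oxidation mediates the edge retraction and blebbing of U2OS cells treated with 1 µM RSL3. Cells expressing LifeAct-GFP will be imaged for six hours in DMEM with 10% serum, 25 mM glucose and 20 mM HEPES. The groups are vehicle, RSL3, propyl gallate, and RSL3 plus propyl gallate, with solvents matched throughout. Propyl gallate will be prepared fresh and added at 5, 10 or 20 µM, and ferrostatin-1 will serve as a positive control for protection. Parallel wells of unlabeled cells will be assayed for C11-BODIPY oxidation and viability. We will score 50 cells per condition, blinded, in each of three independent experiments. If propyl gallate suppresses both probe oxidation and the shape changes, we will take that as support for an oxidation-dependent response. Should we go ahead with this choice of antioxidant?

RSL3 disables GPX4 and lets lipid peroxidation spread through membranes by a radical chain reaction. Propyl gallate traps the radicals carrying that chain, so its chemistry suits your question. Because each interception prevents several further oxidations, 5 to 20 µM is a reasonable range for protection. Your serum contributes roughly 40 µM albumin, which may bind some of it, but I would expect a useful fraction of such a small, moderately polar compound to stay free.

Gallates can oxidize in DMEM and generate hydrogen peroxide, which can itself cause blebbing. That is mainly a concern at hundreds of micromolar. At about one peroxide per molecule, your top dose would yield around 20 µM even if it all reacted, and the actual yield should be lower and spread over hours while the cells clear it. Fresh preparation helps, and the propyl gallate alone group would reveal any effect on shape.

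Gallates also bind iron, and your doses are comparable to the few micromolar present in the medium, so chelation could contribute. However, withholding iron would protect by reducing lipid oxidation, which still fits your proposed conclusion. It would only matter if you claimed radical trapping as the specific mechanism.

Illuminating riboflavin and HEPES can produce peroxide too, and LifeAct can alter actin behavior. Both apply equally to your imaged vehicle cells, so damage from either would be visible there. Direct optical interference is unlikely, since propyl gallate absorbs in the ultraviolet, well away from the wavelengths used for GFP and C11-BODIPY. The viability wells will help distinguish protection from cells that stop moving because they are dying, and ferrostatin-1 will show whether the response could be rescued if propyl gallate fails.

Yes, go ahead as planned. I am fairly confident in this choice, and suppression of both probe oxidation and the shape changes would support an oxidation-dependent response.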